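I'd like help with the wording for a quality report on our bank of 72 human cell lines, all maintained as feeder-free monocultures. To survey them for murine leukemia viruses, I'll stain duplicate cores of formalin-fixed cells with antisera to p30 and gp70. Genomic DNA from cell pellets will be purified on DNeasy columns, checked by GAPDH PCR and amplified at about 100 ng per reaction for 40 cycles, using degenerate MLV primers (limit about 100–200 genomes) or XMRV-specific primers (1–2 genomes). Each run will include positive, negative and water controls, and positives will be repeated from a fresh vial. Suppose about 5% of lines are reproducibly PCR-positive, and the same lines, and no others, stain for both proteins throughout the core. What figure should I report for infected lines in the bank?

Your PCR could in principle be fooled by stray mouse DNA, since each mouse genome carries many endogenous MLV sequences and 40 cycles can detect less than one cell's worth. To change your figure, though, contamination would have to recur in fresh vials of the same lines and coincide exactly with staining for two viral proteins. Trace DNA from columns or reagents cannot produce that staining, and a few stray mouse cells would stain only in scattered spots. With feeder-free cultures and staining throughout the cores, this explanation is very unlikely.

Missed infections should also be rare. Your 100 ng represents roughly 15,000 diploid cells, so even the degenerate primers should detect about one provirus per hundred cells, well below the level expected in an established, spreading infection.

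Report about 5%, with the actual count. If that is four lines, you could write: "Four of 72 human cell lines (5.6%) were infected with murine leukemia virus, as shown by PCR, confirmed from a fresh vial, and concordant p30 and gp70 immunostaining. The remaining 68 lines were negative by both methods."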